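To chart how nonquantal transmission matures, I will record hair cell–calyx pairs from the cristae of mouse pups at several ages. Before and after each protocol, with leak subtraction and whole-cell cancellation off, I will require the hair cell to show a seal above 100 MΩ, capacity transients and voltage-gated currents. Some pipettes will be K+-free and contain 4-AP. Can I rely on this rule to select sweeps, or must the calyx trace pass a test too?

Yes, that is a workable rule without a calyx test. Complete seal loss fails it plainly, giving about 10 MΩ, no membrane transients and a linear current–voltage relation. The calyx is a poor judge, because in young mouse crista it can keep responding convincingly to an unsealed pipette.

For your 4-AP cells, drop only the voltage-gated current requirement. They still need the seal and transients, since omitting K+ is no assurance against false responses. Exclude partial failures that miss your cutoff as well, and build the age comparison from the remaining sweeps.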